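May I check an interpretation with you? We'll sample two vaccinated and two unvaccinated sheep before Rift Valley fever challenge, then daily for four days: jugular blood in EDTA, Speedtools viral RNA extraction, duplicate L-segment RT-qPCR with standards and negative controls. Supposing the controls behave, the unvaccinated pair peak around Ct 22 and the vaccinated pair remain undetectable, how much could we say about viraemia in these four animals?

Let's start with the size of the gap. If our detection limit is roughly Ct 37 to 38, a peak at Ct 22 sits 15 or 16 cycles above it. With near doubling each cycle, that is roughly 30,000 to 60,000 times more RNA, and the standards will refine that figure.

Could something in the blood be hiding virus? Haem and EDTA can inhibit PCR, and clean standards wouldn't reveal that. But the column washes remove most of both, and residual inhibition might typically cost us one to three cycles. We would need about fifteen to erase a comparable viraemia, in both vaccinated sheep on every relevant day, while the same type of blood from the unvaccinated pair amplified well. Vaccination gives us no reason to expect that. Inhibition could hide a trace near the limit, which an RNA spike would check, but it cannot plausibly explain the contrast.

Now let's set the sampling interval against the infection. Viraemia in susceptible sheep usually starts within a day or two, peaks around days two to three, and lasts several days. Daily bleeds are therefore unlikely to miss an ordinary peak, although stopping at day four leaves a delayed one unobserved. Antibody won't mask the target either, because lysis releases RNA from neutralised particles too.

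So we can say that both unvaccinated sheep developed substantial viral RNA in blood, while neither vaccinated sheep had any detectable on days one to four, putting them roughly four logs or more below the control peaks. That is good evidence of prevented or strongly suppressed early viraemia in these animals, consistent with vaccine protection. We should report it against the assay's detection limit. It doesn't establish sterile immunity, and infectious titres would require virus isolation and titration.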